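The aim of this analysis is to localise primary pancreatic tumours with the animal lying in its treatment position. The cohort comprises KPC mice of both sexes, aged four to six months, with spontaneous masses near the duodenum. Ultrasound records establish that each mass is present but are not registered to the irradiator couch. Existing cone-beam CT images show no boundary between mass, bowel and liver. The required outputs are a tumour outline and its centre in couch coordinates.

Localisation will rely on delayed tumour uptake of Fenestra LC. This hepatic agent might be expected to leave a fibrotic, underperfused lesion dark against the liver. In autochthonous KPC tumours, however, it accumulates over a day and produces irregular enhancement that reaches liver level in places. A reader searching only for a dark mass could thus assign tumour to liver. Additional projections and intravenous iohexol will not be used, since neither reveals the tumour.

1. The agent will be administered intravenously, beginning with the supplier's recommended dose. Enhancement will be confirmed in a few animals with established tumours before the remainder are dosed.

2. Imaging will follow about 24 hours later. This interval is the critical requirement, as one-hour images are largely vascular. Settings will be 60 kV, 0.8 mA and 1440 projections, giving approximately 6 cGy.

3. Liver and spleen will serve as positive references in every image, and kidney will represent low uptake.

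4. The tumour will be identified as an unevenly enhancing mass whose form and site differ from those of liver and spleen. Its outline will retain areas as faint as kidney, and its centre will be the unweighted mean of the enclosed voxel coordinates.

5. Any later session will begin with an assessment of remaining contrast. A single dose can suffice for six days or longer, with the margin becoming the brightest part.

6. Position will be verified by ultrasound or dissection. True uptake will be tested by imaging the removed tumour together with liver, spleen and kidney.

The approach rests on a small amount of descriptive evidence, which provides neither a Hounsfield threshold nor a known retention mechanism. Enhancement will not be taken to distinguish carcinoma from neighbouring diseased pancreas. Extension to metastases, transplanted tumours or other lipid agents will require separate validation.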